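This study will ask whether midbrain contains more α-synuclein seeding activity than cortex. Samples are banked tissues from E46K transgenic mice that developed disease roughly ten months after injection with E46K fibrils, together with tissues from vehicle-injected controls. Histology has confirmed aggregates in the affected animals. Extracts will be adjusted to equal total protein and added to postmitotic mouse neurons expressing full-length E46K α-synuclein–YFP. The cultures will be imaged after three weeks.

The analysis will use the sequence-matched E46K reporter as planned. Such a reporter can miss brain-derived seeds in rapidly dividing cells, possibly because division dilutes aggregates faster than they grow. In HEK293T cells, that risk would justify adding A53T to accelerate aggregation. Our neurons do not divide, so this source of loss is absent and gives us no reason to introduce a second mutation.

The outcome for each well will be total aggregate fluorescence divided by the number of reporter-expressing neurons. Replicate wells will be averaged to give one value per region per mouse. From each value we will subtract the mean for the same region in vehicle-injected animals. We will then report the mean within-mouse difference between midbrain and cortex, with its confidence interval.

As routine quality control, every plate will include an extract with histologically confirmed aggregates. Negative samples will be checked against staining and insoluble α-synuclein blots, and the maximum possible carryover of inoculum will be compared with the assay's detection limit.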